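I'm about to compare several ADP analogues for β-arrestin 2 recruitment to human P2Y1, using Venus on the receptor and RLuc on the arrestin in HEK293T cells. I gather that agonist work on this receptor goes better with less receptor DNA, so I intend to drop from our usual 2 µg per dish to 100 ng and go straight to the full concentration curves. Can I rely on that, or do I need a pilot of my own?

Run one small receptor titration before you commit your compounds. You can rely on the direction of the change: highly expressed P2Y1-Venus recruits arrestin before ligand is added, which hides the ADP response, and the response appears with less receptor. However, 100 ng is a guess, because the expression you get from a given mass of DNA depends on your vector and transfection.

1. Transfect 2 µg, 200 ng and 20 ng of receptor plasmid, which gives your usual amount and 10-fold and 100-fold reductions. Add a dish at 100 ng if you wish. Use the same amount of arrestin plasmid throughout.

2. Prepare a dish with β-arrestin 2-RLuc alone. This shows the signal when there is no tagged receptor to bind.

3. Divide each transfection among vehicle, 10 µM ADP and 10 µM of the inverse agonist MRS2179, and read BRET 15 minutes after addition.

4. Confirm that donor luminescence is steady across the dishes, so that you aren't comparing different amounts of arrestin.

5. Judge each baseline by comparing vehicle with arrestin alone. Judge each ligand against vehicle from the same transfection.

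You have confirmed masking if the high baseline drops with MRS2179 and an ADP response emerges as the receptor DNA goes down. Expect the MRS2179 response to disappear at low expression, since there is little baseline left for it to reduce. That is no reason to reject the condition. The rise you recover may not be ADP's full effect, so report the analogues relative to ADP at the same expression level.

If 2 µg already gives a good ADP response in your hands, keep it. Otherwise, repeat the promising levels and run your curves at the one with the clearest reproducible rise, saving high expression for any inverse agonists.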